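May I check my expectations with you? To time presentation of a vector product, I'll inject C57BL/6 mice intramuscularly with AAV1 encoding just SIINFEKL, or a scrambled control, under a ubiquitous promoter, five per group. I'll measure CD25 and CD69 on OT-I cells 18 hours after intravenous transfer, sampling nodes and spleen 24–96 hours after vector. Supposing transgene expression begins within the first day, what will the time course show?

I start from what OT-I cells sense, which is SIINFEKL on H-2Kb in the tissues they visit during those 18 hours. CD69 can also rise with vector-induced interferon, but the scrambled vector should provoke the same inflammation, and strong CD25 with CD69 is hard to obtain without antigen. With no presentation, I would see the two groups overlap, so bystander activation shouldn't fool me.

Could expression occur and still be invisible? Naive OT-I cells scarcely enter muscle, and a minimal peptide is too short-lived to cross-present well. I therefore need some transduced cells in lymphoid tissue. AAV1 transduces dendritic cells inefficiently, but injected vector drains to nodes, the promoter is ubiquitous, and OT-I cells detect very few complexes. A small number of directly presenting cells should suffice, so I think a flat result is less likely, though a low dose could produce one.

I also wonder whether bypassing the proteasome makes presentation artificially early. Processing takes minutes to hours, which is small beside vector uncoating, second-strand synthesis and an 18-hour assay window. The minigene's higher peptide yield matters more, since it could cross the detection threshold sooner than a full-length protein. That limits extrapolation to therapeutic proteins, but the timing remains valid for this construct.

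So I expect activation above the scrambled control first in the draining nodes, probably modest at 24 hours and clear by roughly 48 hours, then rising or holding through 96 hours. CD69 should lead CD25, with spleen and distant nodes responding later or more weakly, depending on vector spread. Provided each group receives fresh OT-I cells 18 hours before harvest, I would read a positive 24-hour sample as presentation sometime between 6 and 24 hours, most likely by directly transduced cells.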